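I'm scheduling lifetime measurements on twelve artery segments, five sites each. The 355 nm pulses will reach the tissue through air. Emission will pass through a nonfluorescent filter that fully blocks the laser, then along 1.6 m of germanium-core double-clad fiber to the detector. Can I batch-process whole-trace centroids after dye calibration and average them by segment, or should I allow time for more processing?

Averaging won't remove light added by the optical path, so it matters whether anything there can glow in the tissue's band. This kind of fiber can. When its cladding carries 355 nm pulses, the launch end emits an early burst that shortens apparent lifetimes unless it is gated out ahead of the returning tissue pulse.

That requires the laser light to enter the fiber, however. Yours travels through air, and any reflected from the tissue is stopped before the entrance, so there is no such burst to remove. Process the batch as usual: subtract the constant baseline, take each centroid, subtract the calibrated delay, and average the five sites per segment.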